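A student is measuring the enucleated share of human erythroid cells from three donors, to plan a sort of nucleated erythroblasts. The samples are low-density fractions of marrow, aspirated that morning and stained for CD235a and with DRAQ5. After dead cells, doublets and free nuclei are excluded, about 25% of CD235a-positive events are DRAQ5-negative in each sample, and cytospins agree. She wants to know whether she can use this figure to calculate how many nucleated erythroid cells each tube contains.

Begin with how the events arise. A tube contains E enucleated and N nucleated viable erythroid cells. Both carry CD235a, but only the nucleated cells stain strongly with DRAQ5. If the cytometer samples both with probability p, it records about pE and pN events. The enucleated fraction is therefore f = pE ÷ (pE + pN) = E ÷ (E + N). For a viable erythroid total T, it follows that N = T × (1 − f).

When E is generated during differentiation in culture, it also depends on the basal medium. IMDM can hold day 8 enucleation to roughly half of what human plasma-like medium allows, even with plasma added. A cultured sample reading 25% would thus need a matched comparison of bases before the cells were blamed.

These cells left the marrow that morning and were never cultured, so no basal medium shaped E. The ordinary calculation stands, and N = 0.75 × T. She should count each tube, multiply by its viable CD235a-positive share to obtain T, and plan the sort with her usual allowance for losses.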